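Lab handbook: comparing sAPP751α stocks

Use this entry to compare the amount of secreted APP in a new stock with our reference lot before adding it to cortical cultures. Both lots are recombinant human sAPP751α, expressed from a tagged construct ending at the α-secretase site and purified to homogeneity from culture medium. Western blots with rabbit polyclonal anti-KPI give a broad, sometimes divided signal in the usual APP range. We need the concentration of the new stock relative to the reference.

Integrate the whole APP signal and report it as sAPP751α.

More caution is needed with cortical extracts. There, anti-KPI can detect an additional band around 100 kDa, perhaps immature APP or APLP2, that sAPPα and sAPPβ antibodies miss. Only the upper band aligned with those antibodies is counted, and it may still contain full-length APP. Our stocks, however, consist of one purified protein that ends at the cleavage site. They contain no membrane-spanning APP or cellular proteins to exclude, so ordinary densitometry applies.

1. Prepare a twofold dilution series of the reference lot and at least two dilutions of the new stock. The series establishes where signal is proportional to the amount loaded.

2. Load duplicates of both lots on the same 7.5% gel. Sharing a gel limits differences in transfer and antibody incubation.

3. Transfer, block and probe with anti-KPI, followed by fluorescent secondary antibody. Scan without saturating any pixels, because saturation understates the stronger samples.

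4. Draw one box that encloses the entire broad or divided signal, and use the same dimensions in every lane. Variable glycosylation can spread a single protein over a range of positions, so trimming the lower portion would omit genuine product.

5. Subtract background measured in a nearby empty area. This keeps membrane fluorescence from inflating the weaker samples.

6. Plot reference signal against amount loaded, and read the new stock from the linear portion. Divide by the volume loaded and multiply by the dilution factor to recover the stock concentration.

7. Check that the dilutions give similar answers, then average them. Disagreement usually points to a pipetting error or a reading outside the linear range.

8. Record the sAPP751α concentration and its ratio to the reference lot. No cleavage-specific co-probe is needed, because the construct and purification already establish which form is present.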